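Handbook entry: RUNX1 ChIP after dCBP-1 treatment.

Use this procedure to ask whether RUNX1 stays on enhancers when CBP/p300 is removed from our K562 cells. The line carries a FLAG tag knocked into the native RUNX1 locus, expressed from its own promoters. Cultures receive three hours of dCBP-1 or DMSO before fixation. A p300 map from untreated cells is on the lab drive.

1. Split one culture and treat the halves in parallel. Inducer doses need matching when a degrader raises an inducible transgene and the surplus obscures lost binding. This RUNX1 is endogenous, so there is nothing to titrate.
2. Blot nuclear CBP, p300 and FLAG as usual, because depletion needs confirming and native proteins can still change in abundance.
3. Perform standard spike-in ChIP, which controls for technical differences in recovery.
4. Compare signal at p300-rich and p300-poor sites. With steady RUNX1 levels, retained signal means CBP/p300 was largely unnecessary during those hours.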